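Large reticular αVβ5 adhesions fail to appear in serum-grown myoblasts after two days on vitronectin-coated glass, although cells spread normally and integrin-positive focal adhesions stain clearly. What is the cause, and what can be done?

Two days on vitronectin is probably too early. Serum-grown C2C12 myoblasts initially keep αVβ5 in focal adhesions there, and large networks can take around ten days.

Culture longer or switch to fibrillar collagen I, which can give networks in one to three days. Neutralize rat-tail collagen to pH 7.4 on ice, spread it very thinly on cold coverslips, polymerize for 30 minutes at 37 °C and keep it wet. Why it works is unclear and the speed gain may vary, so compare both coatings at 24, 48 and 72 hours, ideally by TIRF. Look for networks containing integrin and stonin1, a marker of non-canonical adhesions, without vinculin or paxillin. They are mostly clathrin-free, so score AP2-positive plaques separately.

If networks remain absent, high actomyosin tension may be favouring the focal pool. Try 10 µM Y-27632 or 10 to 20 µM blebbistatin for one to two hours, alongside a vehicle control. Serum promotes contractility, so an overnight drop to 0.5 to 2% is a gentler option, although it can start differentiation.

The next possibility is fibronectin, supplied by serum and the cells. It engages α5β1, whose activity opposes reticular adhesions. Stain for fibronectin and, if fibrils are abundant, plate more sparsely, use fibronectin-depleted serum or, on vitronectin, try a β1-blocking antibody suited to your species. Coating with 5 to 10 µg/ml vitronectin for an hour at 37 °C, then blocking with 1% heat-denatured BSA, limits competing proteins. Comparing 4, 24 and 48 hours will show whether networks form and are later lost.

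Finally, the cells may have little β5. An αV or αVβ3 antibody can stain focal adhesions without it, so confirm with a validated β5 antibody (scarce for mouse) or a blot, using U2OS cells as a positive control if it recognizes human β5. If levels are low, try an earlier passage or modest expression of tagged β5. Differentiating the cells is another fallback, as myotubes form prominent αVβ5-associated clathrin plaques.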